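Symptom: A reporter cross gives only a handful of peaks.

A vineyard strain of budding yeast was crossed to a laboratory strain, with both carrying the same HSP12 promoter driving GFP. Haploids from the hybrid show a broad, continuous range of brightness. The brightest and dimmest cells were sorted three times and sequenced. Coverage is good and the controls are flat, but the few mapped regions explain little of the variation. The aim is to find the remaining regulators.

Likely cause: One meiosis leaves nearby alleles together, so those with opposite effects mask each other. A fourth sort would mostly enlarge the existing peaks.

Remedy: Return to unsorted spores. Mate them randomly in bulk and sporulate, then repeat, for three meioses in all. Keep the population large and unselected. Collect over a million haploids of one mating type and sort about 100,000 from each 5% tail of size-corrected GFP. Two further sorts help with small effects, but sacrifice them before sacrificing a meiosis.

Sequence the tails, along with controls from before and after a fluorescence-blind sort. Calculate G = 2Σ O ln(O/E) from observed and expected allele-by-pool counts. Sign it by the frequency difference to keep opposing neighbors distinct, and smooth with a 40 kb tricube kernel. Call peaks and troughs at a threshold where controls yield at most a tenth as many.

Verification: Results differ among laboratories, and the evidence for masking is indirect, so this may not help your cross. Confirm that new peaks recur in an independent replicate more often than permuted positions do.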